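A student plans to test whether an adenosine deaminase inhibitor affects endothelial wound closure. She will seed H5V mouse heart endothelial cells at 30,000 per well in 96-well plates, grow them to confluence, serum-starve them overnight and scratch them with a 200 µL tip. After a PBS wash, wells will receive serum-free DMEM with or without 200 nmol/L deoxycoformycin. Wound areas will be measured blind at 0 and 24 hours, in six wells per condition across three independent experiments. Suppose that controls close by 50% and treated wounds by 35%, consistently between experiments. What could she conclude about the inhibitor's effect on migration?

The measured quantity is cell-free area, which shrinks when cells crawl, spread or divide into it and grows when they detach. For a scratch roughly 600 µm wide, 50% closure means that each edge advances 150 µm, against 105 µm with treatment. The difference to be explained is therefore about 45 µm per edge, or 30% of the control advance.

Division is the first alternative. H5V is a transformed line, so starvation may not arrest it completely. However, overnight starvation followed by serum-free medium should limit growth, and new cells must still move into the gap. To explain the whole difference, division would have to supply nearly a third of control closure and be abolished by the drug. That is unlikely at 200 nmol/L. Deoxycoformycin inhibits growth mainly through deoxyadenosine being trapped as dATP, which is prominent in lymphoid cells but should be slight in endothelial cells given no added deoxyadenosine. The same reasoning makes substantial drug-induced death unlikely, and marked detachment would be visible in the images.

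The second question is whether the inhibitor has anything to act on. The wash removes nucleotides released by scratching, and DMEM supplies no adenosine. The cells nevertheless keep producing adenosine and have their own deaminase, while omitting serum removes an outside source of the enzyme. The dose is ample for such a tight-binding inhibitor over 24 hours. Spared adenosine can reach receptors or be taken up and phosphorylated, so the result does not identify the downstream route.

She could reasonably conclude that deoxycoformycin reduces H5V wound closure by 15 percentage points, about 30% in relative terms, most likely by slowing migration under these serum-free conditions. An endpoint nuclear count with EdU and a viability stain would be a simple confirmation. Attributing the effect to adenosine signalling would require a further experiment, such as reversal by receptor antagonists.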